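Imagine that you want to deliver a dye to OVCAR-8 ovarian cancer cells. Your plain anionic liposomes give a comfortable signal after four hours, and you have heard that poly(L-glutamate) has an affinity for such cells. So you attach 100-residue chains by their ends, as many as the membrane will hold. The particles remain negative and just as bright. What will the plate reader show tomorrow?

Most people predict at least the plain signal, forgetting that a coating can block existing binding. Expect roughly a tenth, after subtracting background, probably because crowded chains form a watery brush. Adsorb that same polymer over poly(L-arginine), and association can instead rise about tenfold. These estimates rest on one ovarian line, and other grafts can help, as anchored hyaluronan can in CD44-rich liver cancer cells. So test every coating beside bare particles in your own cells, comparing background-subtracted signals at equal dose and brightness. For this graft, provisionally budget tenfold more lipid.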